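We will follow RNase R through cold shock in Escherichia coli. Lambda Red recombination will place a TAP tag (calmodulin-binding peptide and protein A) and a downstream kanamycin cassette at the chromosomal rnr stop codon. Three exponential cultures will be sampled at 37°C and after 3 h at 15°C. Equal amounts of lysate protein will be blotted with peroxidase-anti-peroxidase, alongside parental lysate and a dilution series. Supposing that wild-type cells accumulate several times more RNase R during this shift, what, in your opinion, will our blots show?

Let's start with what we are detecting. RNase R is about 92 kDa and the tag adds about 20 kDa, so we are looking near 110 to 115 kDa. Peroxidase-anti-peroxidase binds protein A, which survives blotting well, so the signal tracks the amount of fusion.

Could the tag spoil the induction? The rise comes from more stable rnr message and from stabilisation of a protein that is short-lived at 37°C. That turnover involves tmRNA-SmpB binding to the C-terminal region, so a tag there deserves thought. But we keep that region intact, along with the native promoter and upstream RNA. To erase the response, the fusion would have to largely escape degradation at 37°C and also lose the benefit of the extra message. Some change in the fold increase is plausible, but losing it is unlikely.

Next, is three hours enough when translation slows in the cold? At very roughly one or two amino acids per second, our 1,000-residue fusion takes about 10 to 20 minutes to make, against about 8 to 16 for the native protein. Both fit many times into 180 minutes. The cells manage roughly one doubling at most, so dilution is slight, and bulk protein per lane remains a sensible denominator.

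The thing most likely to saturate is detection. If a fivefold rise exhausts the substrate or detector, we might read it as twofold, but our dilution series will reveal that and give us a usable range.

So we should see a band near 110 to 115 kDa that is weak at 37°C and several times stronger after three hours at 15°C in all three cultures, with no corresponding band in the parental lane. We can read the fold increase from the dilution series and expect it to broadly reflect the wild-type response.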